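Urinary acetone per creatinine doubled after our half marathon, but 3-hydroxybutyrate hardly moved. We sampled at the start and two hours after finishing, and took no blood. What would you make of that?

It could be a mild rise in ketone production, but rule out dilution first. Acetone diffuses freely into urine, so it tends to track blood levels more than urine concentration. If runners drank enough to halve their creatinine, unchanged acetone would appear to double, while a metabolite that dilutes with the urine would look flat. Normalizing to osmolality has the same problem.

Check the raw concentrations, and that both compounds were above the quantification limit in the most dilute samples. Then plot raw acetone against creatinine on log axes within each time point. A slope near one supports dividing, while a slope near zero means you should analyze acetone undivided.

If raw acetone rose too, ketogenesis is plausible, though urine alone can't establish it. The two markers needn't move together. The kidney reabsorbs most 3-hydroxybutyrate at low blood levels, and exercising muscle consumes it, so a modest rise may barely reach the urine. Acetone clears slowly, and doubling from a low baseline is still a small change. Look at acetoacetate if you have it, since a rise would support ketogenesis.

Handling is the other candidate, because acetone evaporates and acetoacetate breaks down into it. Did the starting samples sit around during the race? Ask what runners ate as well, as gels and recovery drinks suppress ketosis.

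Report increased urinary acetone, consistent with mild ketogenesis, only if the raw values support it. Next time, cap and chill samples immediately, record fluid and carbohydrate intake, and take fingerprick ketone readings at the start, the finish and two hours later.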